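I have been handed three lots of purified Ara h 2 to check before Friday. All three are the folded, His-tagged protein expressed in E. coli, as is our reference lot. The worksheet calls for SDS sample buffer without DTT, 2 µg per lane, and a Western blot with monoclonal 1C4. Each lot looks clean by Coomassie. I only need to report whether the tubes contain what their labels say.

Every sample here is recombinant, including the reference. That matters because 1C4 with no DTT would worry me if any tube held natural Ara h 2 from roasted peanuts. That material can be invisible to this antibody until reduced, even while a recombinant control gives a good band. For such a tube I would use 75 mM DTT, whatever the fold or an ELISA suggested.

However, 1C4 detects the folded bacterial protein with or without reduction, and my reference is the same kind of material as my unknowns. It is a fair control, so I will follow the worksheet as written.

I will heat the samples at 95 °C for 10 minutes, run them beside the reference and transfer to nitrocellulose. Then I will apply 1C4 at 1:1,000, follow with alkaline phosphatase anti-mouse at 1:5,000, and develop with BCIP/NBT. A band level with the reference will support the label. If a lot is blank despite good transfer and a positive reference, I will question that lot in the ordinary way.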